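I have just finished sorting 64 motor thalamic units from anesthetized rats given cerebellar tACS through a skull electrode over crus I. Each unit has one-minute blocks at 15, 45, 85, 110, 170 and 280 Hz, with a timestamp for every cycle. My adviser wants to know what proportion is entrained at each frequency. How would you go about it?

The natural first move is a phase-locking value with a Rayleigh test, but that could discard your best units. Cerebellar tACS often makes thalamic cells fire at two opposite phases, particularly where it works best, and their phase vectors sum to almost nothing. I would proceed as follows.

1. Remove the artifact with a moving cycle-averaged template, and verify that spike waveforms hold up at both current extremes. Missed spikes there can counterfeit two peaks.
2. Inspect a phase histogram for each unit in each block.
3. From the block's N phases θ, obtain PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Multiplying by two brings opposite peaks together.
4. Count the unit as entrained if max(PLV1, PLV2) exceeds 4.2/√N, and as bimodal too if PLV2 is the greater.
5. That cutoff leaves room for six tests when spikes are independent. Check it on bursty units using false cycle lengths unrelated to the stimulus or its harmonics, and try neighboring cutoffs.

Show your adviser the entrained and bimodal proportions alongside both tuning curves.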